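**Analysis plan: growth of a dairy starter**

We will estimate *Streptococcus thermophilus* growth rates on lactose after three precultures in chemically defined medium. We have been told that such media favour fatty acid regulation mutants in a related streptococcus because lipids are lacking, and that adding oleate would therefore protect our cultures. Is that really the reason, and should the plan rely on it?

Lipid shortage is only a possible explanation. One defined medium enriches *fabT* mutants in *S. agalactiae* NEM316, but the responsible component is unidentified, so we will not rely on oleate. That selection is a reason to check our starter.

We will sequence whole-population *fabT* from the stock and from triplicate defined-medium and rich-broth cultures at passages one and three. Clean traces will support our schedule. Mutants in stock or broth will require a verified colony. If they arise only in defined medium, we will first try broth preculture, washing and switching at inoculation, then resequence the endpoints.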